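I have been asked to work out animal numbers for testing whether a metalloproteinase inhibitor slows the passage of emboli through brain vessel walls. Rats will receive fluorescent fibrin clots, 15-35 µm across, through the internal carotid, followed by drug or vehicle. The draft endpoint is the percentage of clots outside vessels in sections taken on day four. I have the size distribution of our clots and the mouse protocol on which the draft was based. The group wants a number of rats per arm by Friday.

Most people would take the day-four percentage from mice and put it into a power calculation. But that percentage needs clots to count. Although fibrin can last for days in mice, clots this small can vanish from both vessels and parenchyma in rats within 24 hours. Both arms could give me zero out of zero, however many animals I order. I need to fix the sampling time first.

I will pilot our preparation, collecting brains immediately after injection and at 1, 3, 6 and 24 hours. These times are a reasonable guess, and the evidence for fast clearance is thin, so our clots may behave differently. The immediate group will show whether they arrive and whether their label survives processing.

Each injection will include a known number of polystyrene beads in another color, because a failed injection also leaves an empty brain. I will exclude rats with few or no beads and keep the dose low, since beads block vessels and cause leakage themselves.

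Counting both particles in the same sections gives me:

Fraction remaining = (clots per bead at time t) / (clots per bead immediately after injection).

Fragmentation could push this estimate too high.

With intravenous lectin marking perfused vessels and laminin marking basement membrane, I will score each clot as in the lumen, outside the lumen but within laminin, or beyond laminin. Where I find none, I will record how much tissue I searched and leave the percentages undefined. Missing clots cannot count as extravasated, because they may have dissolved in the lumen.

Then I can choose a time with enough clots to score and calculate group sizes from the variation between rats. If the clots disappear before any cross, I will propose testing the inhibitor on beads at about a week, with conclusions limited to beads. On Friday, the group gets the pilot design.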